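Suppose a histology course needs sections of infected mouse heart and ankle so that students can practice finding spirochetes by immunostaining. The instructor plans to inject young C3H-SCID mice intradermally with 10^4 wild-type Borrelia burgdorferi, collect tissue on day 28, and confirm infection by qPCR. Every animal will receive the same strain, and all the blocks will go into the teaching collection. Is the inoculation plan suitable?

1. What would most people try first?

They would use the customary 10^4 organisms, which reliably infects these mice.

2. When would a tenfold lower dose need testing too?

It would be needed before interpreting equal mutant and parent burdens in SCID mice. Limited observations with a DbpA/DbpB mutant suggest that the usual dose can conceal a colonization defect.

3. Does that affect this plan?

No. Only wild-type bacteria are used, so there is no strain difference to conceal. Inoculate as planned, confirm infection and cut the sections.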